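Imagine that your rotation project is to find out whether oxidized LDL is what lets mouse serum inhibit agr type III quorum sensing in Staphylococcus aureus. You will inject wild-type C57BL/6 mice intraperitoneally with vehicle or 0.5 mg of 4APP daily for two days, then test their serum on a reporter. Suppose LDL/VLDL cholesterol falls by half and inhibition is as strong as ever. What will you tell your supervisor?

Compare oxidized LDL per volume of plasma in the two groups before you announce anything. Take equal volumes of plasma protected with antioxidant, capture the particles by their apolipoprotein B, and detect oxidized phospholipids with E06. Dilute every sample alike into the linear range. Once capture saturates, each well holds about the same number of particles, and you are reading only oxidation per particle.

Why go to this trouble? Because in these mice, the LDL isolated after 4APP has close to twice the oxidation per unit of protein. Do the arithmetic with me: one half times nearly two is nearly one. That is an inference, but it says the oxidized pool appears to be about the size it was. Falling cholesterol tells you the drug worked on lipoproteins, and it leaves open whether you removed your candidate inhibitor.

So the per-volume signal is the first depletion criterion to try. If it declines clearly less than cholesterol, cholesterol has overstated the loss. Tell your supervisor that oxidized LDL is still in the running and that the plasma assay comes next.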